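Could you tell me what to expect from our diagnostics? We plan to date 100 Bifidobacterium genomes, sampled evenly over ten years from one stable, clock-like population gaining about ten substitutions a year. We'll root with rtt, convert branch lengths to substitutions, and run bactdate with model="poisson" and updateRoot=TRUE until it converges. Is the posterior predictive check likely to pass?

Most people would ask about temporal signal, but a decade at that rate should supply plenty.

Your first step resembles a troublesome one, in which a rough guess is passed to a fit that must bend everything else around it. When rtt feeds node.dating, a misplaced root stays put, and branches receive durations that their substitutions contradict. Such trees often fail diagnostics even with a correct clock.

That requires the guess to be binding, and yours isn't. With updateRoot=TRUE, the regression supplies only a starting position, and BactDating estimates the root along with the dates. Expect a pass, since under conditions like yours joint fits fail about one time in twenty at most. Run the script as written and report the dates with their credible intervals.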